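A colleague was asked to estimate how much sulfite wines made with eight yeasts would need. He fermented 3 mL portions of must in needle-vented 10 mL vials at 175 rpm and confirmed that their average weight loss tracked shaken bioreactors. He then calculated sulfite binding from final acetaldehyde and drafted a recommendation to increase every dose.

The shaken 3 mL fill undermines these doses. It drives acetaldehyde and acetic acid far above wine levels despite matching CO2 curves. Shaking 5 mL usually lowers acetic acid, but still harms repeatability. He should recalculate from fresh, static 5 mL fermentations, the most consistent option tested. Because experience differs among laboratories, he should first compare both setups using four strains and six replicates, looking for a smaller within-strain standard deviation relative to the mean, acetaldehyde around 20–80 mg/L and acetic acid around 0.2–0.6 g/L.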